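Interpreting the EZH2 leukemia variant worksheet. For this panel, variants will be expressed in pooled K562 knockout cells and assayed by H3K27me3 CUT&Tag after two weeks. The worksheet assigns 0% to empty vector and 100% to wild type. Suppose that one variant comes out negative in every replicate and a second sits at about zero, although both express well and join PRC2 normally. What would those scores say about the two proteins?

1. Hold off on calling the first unusually inhibitory or the second inactive. In this assay, empty vector retains more H3K27me3 than catalytically dead EZH2 Y731F. The negative variant could simply lack activity, and the one at zero could retain some.
2. Repeat both beside Y731F, wild type and empty vector, changing only the insert and sorting for matched expression. The original controls cannot show where an inactive protein lands.
3. Recalculate from normalized signals as 100 × (sample − Y731F)/(wild type − Y731F). Include empty vector as a sample, because its score reveals how far apart the two zeros are.
4. Keep mechanism out of the variant call. A gap might reflect EZH1 compensation or suppression of leftover EZH2 by the dead protein, and Y731F is a useful reference in both cases.
5. If the controls coincide, keep either zero. If empty vector is higher, report it beside scores zeroed on Y731F. Record a variant level with Y731F as having no detectable activity, and one reproducibly between Y731F and wild type as partly active.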